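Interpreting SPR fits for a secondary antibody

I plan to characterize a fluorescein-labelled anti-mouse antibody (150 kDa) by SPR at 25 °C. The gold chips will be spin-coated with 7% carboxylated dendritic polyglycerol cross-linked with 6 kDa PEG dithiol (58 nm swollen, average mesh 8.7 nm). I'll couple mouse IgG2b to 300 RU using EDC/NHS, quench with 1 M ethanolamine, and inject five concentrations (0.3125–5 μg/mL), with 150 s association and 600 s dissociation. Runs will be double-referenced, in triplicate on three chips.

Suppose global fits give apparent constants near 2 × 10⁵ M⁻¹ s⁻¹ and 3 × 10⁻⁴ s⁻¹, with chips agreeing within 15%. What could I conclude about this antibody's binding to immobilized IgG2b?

You could conclude that the labelled antibody binds immobilized IgG2b tightly and reproducibly, with an apparent KD of about 1.5 nM and a complex half-life of roughly 40 minutes. Because the antibody is bivalent, these apparent values include any avidity on this surface.

The KD is the off-rate divided by the on-rate. Your injections span about 2 to 33 nM, enough to give clear curvature at the top concentration, and about 16% of the signal should decay in 600 s, which is measurable with double referencing.

The 8.7 nm mesh is a little smaller than an IgG, roughly 10 to 15 nm across, so hindered diffusion might seem a concern. That would require much of the ligand to be buried in the gel. However, the IgG2b is the same size as the analyte and is coupled after cross-linking, so it will attach mainly at the outer, accessible sites that the antibody can also reach. Those sites lie well within the SPR sensing depth, and the modest 300 RU loading limits transport effects.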